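**Include the repo-GAL4-only cross in the first round**

In Drosophila pupae at 29°C, the glial driver repo-GAL4 alone leaves half or more of neuromuscular junctions undismantled 7 h after puparium formation. Controls carrying only UAS-shibire-ts, a transgene used to block endocytosis at this temperature, look nearly normal. Comparing glial shibire animals only with those controls therefore credits shibire with arrest that occurs without it. The driver baseline can account for most of the apparent shibire effect.

Set up three crosses together: driver × UAS-shibire, driver × background strain, and UAS-shibire × the same background strain. Rear them all at 18°C, shift white pupae to 29°C and score at 7 h. Judge shibire against the driver-only animals, and report both controls. The extra cross reveals the baseline but does not remove it. If shibire takes arrest from a high baseline to 100%, glia may still contribute, but that ceiling hides how much.

The cause of the baseline is unknown. Two untested explanations are that the driver stock interferes with dismantling itself, or that its pupae develop more slowly, so their junctions simply look young. You need the driver-only control either way.

Before interpreting any such experiment, compare the two controls, scored blind in several animals each. If both show similarly little arrest, proceed with that driver. If driver-only arrest is clearly higher, the problem is present, although this does not identify its cause. Credit shibire only with arrest above that baseline. If both are high, review staging and scoring first.

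When the baseline leaves little room for an effect, score at several times through head eversion, recording that landmark and gas bubble formation. If the driver's excess arrest disappears at matched developmental stages, compare all genotypes by stage, including the shibire animals. If it persists, try backcrossing or another glial driver. Neither is an established remedy, so measure the new baseline.

The effect is established for heterozygous repo-GAL4 at muscle 4, at 29°C and 7 h. Do not assume that other muscles, temperatures or glial drivers are free of it. Some drivers, such as the phagocyte driver Collagen-GAL4, match UAS-only controls, and a UAS-only comparison gives the right answer when that match is known under your conditions. Using repo-GAL4 merely to identify glia also needs no extra cross. To test whether glia are required for dismantling, put the driver-only cross in the first round.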